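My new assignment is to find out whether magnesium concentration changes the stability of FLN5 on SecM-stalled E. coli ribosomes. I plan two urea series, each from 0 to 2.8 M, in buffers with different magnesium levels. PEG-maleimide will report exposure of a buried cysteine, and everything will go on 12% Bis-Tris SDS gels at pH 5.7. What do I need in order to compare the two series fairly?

I must not take band height as evidence of unfolding or cleavage. Intermediate urea makes this peptidyl-tRNA run faster even on an SDS gel, so a straight row of boxes would clip the middle lanes. The effect needs the attached tRNA and vanishes with RNase A treatment.

I will therefore split each quenched reaction, digest one part, and run the pair together, using the level digested bands to identify the species. Then I will centre boxes on the undigested bands in every lane and compare the buffers by PEGylated signal over total signal.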